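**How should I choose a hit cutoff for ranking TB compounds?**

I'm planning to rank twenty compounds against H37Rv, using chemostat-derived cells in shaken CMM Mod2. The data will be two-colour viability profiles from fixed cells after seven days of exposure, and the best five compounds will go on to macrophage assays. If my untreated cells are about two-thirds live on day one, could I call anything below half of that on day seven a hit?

Get the untreated day-one reading right before choosing any cutoff. With calcein violet-AM and Sytox green added before fixation, young cells in your system are about 90–95% calcein-only. Writing off the missing cells as a quirk of TB would carry an assay fault into every ranking.

Define calcein positivity against unstained bacteria, enclose stained young untreated bacteria in the live gate, and put the dead gate around stained heat-killed ones. Those last two should score about 90% and almost no live cells, with a 50:50 mixture near half. Otherwise, inspect the boundaries, the culture's age, the dye stock and clumping.

Next, change your denominator. The calcein-only fraction falls after around four days, mostly through cells becoming double-positive, so comparing day seven with day one flatters even an inactive compound. Divide each treated percentage by the untreated day-seven percentage.

Drug-exposed cells can also keep their calcein signal without being able to form colonies, so plate the same samples. Use the age-matched ratio to describe cell damage, and advance the five compounds that reduce colony counts most against the day-seven control.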